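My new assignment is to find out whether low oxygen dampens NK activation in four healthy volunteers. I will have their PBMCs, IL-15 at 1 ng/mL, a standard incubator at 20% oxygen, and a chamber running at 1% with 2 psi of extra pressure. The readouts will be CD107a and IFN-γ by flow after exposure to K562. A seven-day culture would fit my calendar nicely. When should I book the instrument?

A week would give me the wrong impression. Both responses are down in hypoxia on day 3, but by day 7 CD107a has drawn level and IFN-γ exceeds the control. I need the earlier challenge, using whole PBMCs and subtracting each arm's no-target background. I also cannot translate CD107a into killing: enriched NK cells from week-long hypoxic cultures degranulate normally yet kill poorly. Any sentence I write about killing will need target-death measurements behind it. I will start the cultures on Tuesday and reserve Friday for the challenge.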